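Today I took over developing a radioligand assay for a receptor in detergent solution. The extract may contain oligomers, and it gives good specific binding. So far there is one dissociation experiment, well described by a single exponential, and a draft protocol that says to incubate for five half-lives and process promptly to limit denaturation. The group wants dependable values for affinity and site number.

I need to see where binding finally settles before accepting that draft. Solubilized receptors can overshoot, apparently because their sites slowly redistribute toward lower affinity. Neither single-exponential dissociation nor a Hill coefficient near 1 rules this out, and stopping early to spare the protein would exaggerate affinity or site number.

The example I have in mind is [³H]N-methylscopolamine with digitonin-solubilized M2 from Sf9 cells at 30 °C. Binding is highest at about 20 minutes, then drops and is flat over 9 to 21 hours, so 15 hours works and 3 does not. My receptor needs its own timings.

1. I will measure specific binding below, near, and above Kd, with many points in the first hour and more at 3, 6, 9, 15, and 21 hours. Early flattening may be the peak, so I will keep going.
2. If binding overshoots, I will fit B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t), where A is the decaying amplitude. The plateau P must stay free, because fixing it at zero assumes that all binding disappears. Past the peak, the fractional overestimate is roughly (A/P)·exp(−k_slow·t).
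3. I will judge any decline by its ending, which is the crucial decision. A steady level above zero favors redistribution, while continued loss suggests inactivation.
4. I will pick a time inside the observed plateau for every concentration.
5. I will check the endpoints against an independent saturation curve at that time. If I suspect that a fragile fraction has simply died, I will add saturating radioligand late and see whether the lost binding returns.

Real inactivation remains possible during long, warm incubations. I will also revalidate if we add an allosteric modulator, and report capacity for this radioligand only. Cooperativity within oligomers is an unproven explanation, so I will not claim it from an overshoot.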